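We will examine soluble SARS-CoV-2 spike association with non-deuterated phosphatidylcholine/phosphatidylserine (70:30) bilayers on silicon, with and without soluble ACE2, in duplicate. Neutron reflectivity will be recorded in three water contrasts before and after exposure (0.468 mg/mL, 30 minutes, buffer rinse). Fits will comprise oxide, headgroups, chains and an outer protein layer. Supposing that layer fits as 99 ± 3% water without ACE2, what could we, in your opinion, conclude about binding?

You could conclude that no dense spike layer remains after rinsing, but you could not conclude that spike fails to bind without ACE2.

The fit corresponds to 1 ± 3% protein by volume, which is compatible with both zero and about 4%, or more if the uncertainty is one standard deviation. Whether that allowance matters depends on the protein's shape. Spike is large and extends roughly 15–20 nm, so even a well-populated layer would be mostly water. As a rough estimate, 4% of a 20 nm layer is 1 mg/m², or about a thousand trimers per square micrometre. That would be substantial binding, on the order of a fifth of a packed monolayer.

Three contrasts help constrain the fit, but such a dilute layer differs little from buffer in any of them. The rinse could also remove weakly bound protein.

Report an upper limit on retained material, and test binding on matching bilayers by quartz crystal microbalance or fluorescence microscopy, both during exposure and after rinsing.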